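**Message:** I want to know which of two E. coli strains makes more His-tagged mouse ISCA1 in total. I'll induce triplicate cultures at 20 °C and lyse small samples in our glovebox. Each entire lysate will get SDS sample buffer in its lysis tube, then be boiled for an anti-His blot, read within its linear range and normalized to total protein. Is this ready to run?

**Reply:** Unequal growth is the usual objection, but your normalization takes care of that. More interesting is that you are handling a protein under a supposedly protective condition, which can distort a comparison if it drives material into a fraction that gets discarded.

ISCA1 can indeed precipitate during anaerobic purification while remaining soluble and cluster-loaded in air. Nobody knows why, and reports are mixed, so a person who wants intact carrier should test both atmospheres, looking at spectra and then at recovery.

For precipitation to bias your blot, though, something must separate the precipitate from the sample. You have no spin, column or transfer before the SDS goes in. Any ISCA1 that comes out of solution will be redissolved and counted with the rest. Lyse in the glovebox, boil the whole lysates and compare the normalized bands as planned.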